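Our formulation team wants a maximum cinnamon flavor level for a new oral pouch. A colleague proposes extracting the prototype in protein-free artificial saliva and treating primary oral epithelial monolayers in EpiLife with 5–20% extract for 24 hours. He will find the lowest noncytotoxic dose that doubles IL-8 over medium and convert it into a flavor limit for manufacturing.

Such a curve comes from increasing product and saliva together. Over this range, saliva alone pushes these cells' IL-8 progressively higher, up to about 15-fold, with viability unchanged. His limit could therefore have nothing to do with cinnamon.

If feasible, he should use 3D EpiOral, where saliva produces no consistent IL-8 rise. Blank titrations covering all endpoints, with an inducer that works in saliva, should determine recipe, percentage and model together. He should then vary flavor at constant saliva, including saliva-only and unflavored controls, and derive the limit from that curve.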